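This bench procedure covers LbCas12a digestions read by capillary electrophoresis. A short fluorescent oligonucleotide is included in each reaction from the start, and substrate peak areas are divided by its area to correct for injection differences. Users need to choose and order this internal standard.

1. Specify locked nucleic acid (LNA) at every position. Activated LbCas12a cuts fully 2′-O-methyl or phosphorothioate strands, which is why quenched versions gain fluorescence. Here, a shrinking standard would hide substrate loss.
2. Reject designs that retain DNA positions, because partial LNA only delays cleavage or favors certain sites.
3. Challenge the standard with 50 nM enzyme, 50 nM guide and 20 nM target at 37 °C, since experience elsewhere is mixed. Require a lasting full-length peak without fragments beyond your longest digestion, while plain DNA is degraded.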